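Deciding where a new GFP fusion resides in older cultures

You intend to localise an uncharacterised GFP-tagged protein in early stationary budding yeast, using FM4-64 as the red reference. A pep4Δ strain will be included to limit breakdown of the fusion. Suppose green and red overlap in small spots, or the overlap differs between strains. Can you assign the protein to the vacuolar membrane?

Calling every red structure a vacuole could put your protein in the wrong compartment. FM4-64 enters from the cell surface and marks the vacuole only once it gets there, which is said to take substantially longer in early stationary phase than during exponential growth. In early stationary cultures of at least one S. cerevisiae background, pep4Δ and atg15Δ cells label later than wild type, and many retain plasma membrane and punctate dye 3 h after the wash. Overlapping spots may therefore lie outside the vacuole.

Check the chase first. A 0.5 h chase belongs to log-phase work. For these cultures, apply 2 µM dye for 5 min, wash, and allow 3 h as a practical starting point.

Consider the medium next. Refeeding reportedly hinders the passage of one protein, and perhaps others, from the vacuolar membrane into the lumen. You can avoid refeeding by doing the pulse, wash and chase in cell-free spent medium from the same culture, provided you confirm that 3 h suffices there.

Then make the decisive check. With the green channel hidden, score each strain next to age-matched wild type at 3 h. Count clean vacuolar rims versus cells with surface or spotty signal. If almost all are clean, retain that chase. Repeat this whenever the background, mutation, medium or culture age changes.

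If many cells fail, try a 5 h chase. This is not an established fix: the reason for the lag is unknown, and cells that have stalled or are dying would not finish however long you waited. Switch only if labelling gets better, and offset the pulses so that every strain reaches the microscope at the same age.

If the problem persists, assess viability and state what fraction of cells labelled incompletely. Make the assignment from FM4-64 in the strains that pass, and in any that fail, place the GFP relative to vacuoles identified by transmitted light or a separately validated marker.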